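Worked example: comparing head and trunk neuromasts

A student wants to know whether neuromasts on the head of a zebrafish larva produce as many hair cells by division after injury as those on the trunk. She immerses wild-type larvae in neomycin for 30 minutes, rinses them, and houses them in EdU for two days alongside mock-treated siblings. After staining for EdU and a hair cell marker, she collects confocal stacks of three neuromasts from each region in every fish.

EdU marks only cells that replicate DNA while it is available. When damage lasts a day, as with prolonged gentamicin, precursors may finish replication before washout, and the label should accompany the drug. Here the treatment lasted just 30 minutes. The proliferative peak, roughly 12 to 21 hours after injury, therefore fell within the EdU incubation, and the stacks can be analyzed as usual. The student should count double-positive cells, average them by region within each larva, and compare how far each region exceeds its counterpart in mock-treated siblings, reporting neuromast sizes alongside.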